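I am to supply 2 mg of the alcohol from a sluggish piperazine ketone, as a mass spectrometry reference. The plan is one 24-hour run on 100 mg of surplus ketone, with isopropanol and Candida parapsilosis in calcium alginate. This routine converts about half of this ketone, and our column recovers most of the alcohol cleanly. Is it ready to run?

The bead recipe makes me pause, since an ingredient chosen to hold a catalyst in place can also change how well it works. That shows most in reactions that struggle to finish. With this yeast and slow ketones, fresh beads gelled with zinc can go substantially further than calcium beads, so I may well be leaving some ketone unconverted.

For that to hurt, though, the job would have to depend on the missing product. Half of 100 mg is about 50 mg. Even if the column lost half of that, I would have more than ten times what is wanted, and the leftover ketone is surplus anyway. A better bead would deliver the same 2 mg vial.

The plan is ready. I will gel in calcium chloride as usual, shake for 24 hours and purify the alcohol.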